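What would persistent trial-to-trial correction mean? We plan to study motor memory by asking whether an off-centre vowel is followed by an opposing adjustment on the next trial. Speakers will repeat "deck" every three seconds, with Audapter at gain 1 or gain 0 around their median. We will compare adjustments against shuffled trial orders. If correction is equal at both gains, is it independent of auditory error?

Best answer: Most people will raise regression to the mean, but your shuffled comparison covers that. I would look instead at the negative control, which is defined wholly by a setting. When a supposedly shut pathway stays partly open, control and treatment resemble each other, and the pathway seems irrelevant. A bacterial gene switch that works in E. coli can be nearly fully on without inducer in Pseudomonas putida, possibly from too little repressor, so inducing it changes little.

Your gain 0 block may likewise still supply errors to learn from, and you would wrongly dismiss hearing.

A nominal clamp in Audapter can pass about half the measured deviation, probably owing to imperfect estimates and filters. Logged targets show only what was requested, so record the headphones alongside the microphone and extract formants with a separate tracker. Report mean heard deviation over mean produced deviation for each speaker at both gains. If gain 0 gives around 0.5, your conclusion is that halving the deviation did not detectably change correction.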